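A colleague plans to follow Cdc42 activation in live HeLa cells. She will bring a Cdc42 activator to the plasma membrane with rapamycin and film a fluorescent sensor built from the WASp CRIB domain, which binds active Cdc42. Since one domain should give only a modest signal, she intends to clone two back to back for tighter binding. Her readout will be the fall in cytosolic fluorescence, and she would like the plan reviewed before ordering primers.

The readout is sound, but the sensor should change. In HeLa cells expressing a recruitable Cdc42 activator, two back-to-back WASp CRIB domains put the sensor on the plasma membrane before stimulation. Her measurement needs a sensor that waits in the cytosol, because whatever is already at the membrane cannot move there when rapamycin arrives.

She should fuse one WASp CRIB to dimericTomato. The fluorescent protein pairs up, bringing two domains together without a direct repeat. This partly prevents the early membrane binding and roughly doubles the response of a single domain. Placing a fluorescent protein between two CRIB domains also partly prevents it, but gives a smaller gain.

The repeat may amplify an affinity for membrane lipids, or it may detect Cdc42 that is already active when the activator is overexpressed. She need not settle this, since the choice of construct is the same either way.

The dimer also suits her question, as it responds to activation of endogenous Cdc42 and not of Rac or Rho. WASp CRIB does bind overexpressed active Rac1, so that would make a poor negative control.

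I recommend that she proceed as follows.

1. Express the dimericTomato sensor with a membrane marker and the rapamycin system for recruiting the activator ITSN1(DHPH).
2. Image the sensor and marker before stimulation.
3. Add rapamycin to 100 nM and image for about five minutes.
4. Use the marker to exclude cells whose shape changes could account for a change in intensity.
5. Measure the cytosol before and after treatment, subtracting background from both readings.
6. Calculate percent depletion as 100 × (1 − after/before), expecting about a third of the signal to leave.

The primers she orders should be for a single WASp CRIB fused to dimericTomato.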